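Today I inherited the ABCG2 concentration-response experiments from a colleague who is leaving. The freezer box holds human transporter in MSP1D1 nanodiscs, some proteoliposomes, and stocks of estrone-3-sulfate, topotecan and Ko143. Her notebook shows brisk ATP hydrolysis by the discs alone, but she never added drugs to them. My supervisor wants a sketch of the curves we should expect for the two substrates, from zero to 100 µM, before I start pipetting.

I should draw the nanodisc curves going up for estrone-3-sulfate and down for topotecan, with both going up in liposomes. Two rising disc curves would assume that substrates always stimulate, and two flat ones would mistake the brisk baseline for a speed limit.

Adding drug increases the loaded fraction f in v = (1 − f) × v_empty + f × v_loaded. Each curve therefore heads toward its own loaded rate. In discs, the empty rate is high enough to lie above topotecan's while remaining below that of estrone-3-sulfate. Topotecan is bulkier and probably slows the closure needed for hydrolysis, although that is an inference from structures.

I will titrate both on one preparation at 37 °C with 2 mM ATP and 10 mM MgCl₂, including vehicle and Ko143 controls. Then I will repeat in liposomes and plot absolute rates, since slowed discs may still outrun stimulated liposomes. The pattern has had little replication, so I also need a second reconstitution. A falling curve will give me no reason to relabel topotecan as a pure inhibitor.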